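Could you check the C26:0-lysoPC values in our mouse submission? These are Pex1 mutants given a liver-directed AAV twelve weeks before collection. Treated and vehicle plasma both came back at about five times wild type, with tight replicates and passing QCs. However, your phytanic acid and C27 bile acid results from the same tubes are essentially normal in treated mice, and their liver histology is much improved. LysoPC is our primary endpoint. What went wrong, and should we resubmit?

Probably nothing went wrong, and I wouldn't resubmit the same plasma. In Pex1 mice, C26:0-lysoPC can stay at untreated levels for months after liver correction, even in the liver itself, while total hepatic C26:0 normalizes. C27 bile acid processing is hepatic, and liver can clear much of the dietary phytanic acid, so those results and the histology suggest your treatment worked.

I'd consider these explanations in order:

1. The lysoPC pool isn't tracking liver correction. It is a small fraction of total C26:0 and also depends on phospholipid synthesis, remodeling, clearance and possibly supply from uncorrected tissues. Which keeps it high is unknown. Measure total C26:0 and C26:0/C22:0 after hydrolysis in treated, vehicle and wild-type liver, and blot for the peroxisomal membrane protein ABCD3. Recovery supports correction even if liver lysoPC stays high.
2. Liver correction is patchy. Suspect this if total hepatic C26:0 or ABCD3 remains abnormal, then check editing or vector copies and the distribution of expression. Dose or timing may need changing, particularly if you treated pups, whose growth dilutes AAV. Don't raise the dose for lysoPC alone.
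3. An interference is masking a response. This is unlikely with low wild-type values, but can escape QCs. Request a review of ion ratios, retention times and hemolysis, since red cells carry this lipid.

Send frozen liver next, typically 20 to 50 mg per sample, confirming the amount first. Report the primary endpoint as unchanged, with the other findings as secondary evidence of hepatic benefit. For the next liver-directed study, prespecify C27 bile acids as primary. Keep lysoPC as exploratory, since it is unclear whether the elevation eventually resolves or does harm.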